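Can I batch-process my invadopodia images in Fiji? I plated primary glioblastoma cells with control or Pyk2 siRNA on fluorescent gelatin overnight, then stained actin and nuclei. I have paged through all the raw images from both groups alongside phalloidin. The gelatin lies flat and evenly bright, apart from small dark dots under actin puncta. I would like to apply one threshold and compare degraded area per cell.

Yes, go ahead. Thresholding misleads when cells pull gelatin off the glass, because the resulting holes get counted as digestion. Pyk2 knockdown can cause this even when controls leave the coating intact, and you would see sharp-edged gaps beside bright, bunched or wrinkled material. You have looked at both groups, and your gelatin is flat, with only dots under puncta.

Choose one threshold that separates those dots from intact coating and apply it throughout. Divide dark area by the nuclei in the same fields for each coverslip, then compare groups across independent experiments.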